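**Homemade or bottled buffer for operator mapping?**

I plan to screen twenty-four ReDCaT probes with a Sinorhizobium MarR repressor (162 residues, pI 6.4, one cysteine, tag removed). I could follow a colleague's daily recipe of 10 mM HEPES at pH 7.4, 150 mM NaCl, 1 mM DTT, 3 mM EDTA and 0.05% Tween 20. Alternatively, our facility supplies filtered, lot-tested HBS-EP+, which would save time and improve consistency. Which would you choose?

**Best answer**

The relevant difference is whether the buffer lets protein molecules become tethered to one another before they reach a mass sensor. If they do, the response reflects the size of the cluster as well as its liking for the DNA, and poor targets can look like excellent ones.

Your cysteine is the potential tether, and the reductant in your colleague's recipe is what the bottle lacks. With the facility's buffer, you might get beautifully consistent, inflated responses on all twenty-four probes. It would be easy to write the repressor off as nonspecific, or to lose weeks making the assay more stringent.

Choose the daily recipe. Having only one cysteine per monomer is no protection: an oxidized MarR repressor of that kind can respond strongly across a whole promoter, with distinct sites showing up only under reducing conditions. Disulfide-linked multimers are the probable explanation, though evidence is sparse and your protein may differ.

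For convenience, you can simply add fresh DTT to 1 mM in the bottled buffer. Either way, use it from the first screen, for the protein dilutions as well as the flow, and cover 10, 100 and 1,000 nM. If you see binding everywhere, pre-reduce the stock and repeat under otherwise identical conditions before lowering the concentration, raising the salt or adding competitor.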